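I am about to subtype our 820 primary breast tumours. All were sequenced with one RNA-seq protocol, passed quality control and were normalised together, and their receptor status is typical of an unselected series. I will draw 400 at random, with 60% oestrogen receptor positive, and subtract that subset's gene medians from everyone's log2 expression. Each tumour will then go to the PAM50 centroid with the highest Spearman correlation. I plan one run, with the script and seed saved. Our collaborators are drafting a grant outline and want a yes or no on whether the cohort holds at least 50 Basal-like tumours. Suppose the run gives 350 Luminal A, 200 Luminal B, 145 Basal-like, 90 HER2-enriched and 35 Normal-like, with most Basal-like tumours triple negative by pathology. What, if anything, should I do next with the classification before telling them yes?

For your answer to be wrong, at least 96 of those 145 Basal-like calls would have to be mistaken, which is about two thirds of them. That is the size of error worth looking for.

The centring is the step most able to move many calls together. PAM50 compares each tumour's expression relative to a reference, so the same tumour can change subtype when the reference population changes. A subset dominated by oestrogen receptor positive cases can make some luminal tumours look less luminal than they are. You have limited that by fixing the proportion at 60%, reasonably near the balance for which the classifier was built. Another random draw would shift the medians slightly, but with 400 tumours the shifts will be small and will affect cases nearly tied between centroids. Those often lie between Luminal A and Luminal B, whereas Basal-like is the most distinct of the subtypes.

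Could something technical imitate a basal profile? One protocol, joint normalisation and passed quality control make a large processing artefact unlikely. Normal breast tissue in a sample can contribute basal keratins, but its low proliferation tends to pull the call towards Normal-like. More decisively, most of your Basal-like tumours are triple negative by pathology, which owes nothing to the sequencing or the centring. The two categories are not identical, but an artefact creating nearly a hundred false calls would have little reason to land on those particular patients. Your proportion, about 18%, is also ordinary for an unselected series, while fewer than 50 would mean an unusually low 6% or so.

Repeating the draw many times would tell you which individual labels are borderline, and that may matter for a later analysis. It has no realistic prospect of taking this count below 50, and your saved script and seed already make the run reproducible. I would do nothing further to the classification. Tell them yes, with high confidence, and that the cohort holds roughly 145 Basal-like tumours.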